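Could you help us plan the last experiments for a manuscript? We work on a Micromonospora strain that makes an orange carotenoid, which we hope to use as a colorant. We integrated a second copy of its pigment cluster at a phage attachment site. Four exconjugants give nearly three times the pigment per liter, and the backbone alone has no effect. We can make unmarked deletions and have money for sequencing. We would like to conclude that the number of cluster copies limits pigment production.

That conclusion depends on one strain you do not yet have, with the native cluster removed and a single copy at the attachment site. Your engineering added a copy and placed it in new surroundings. A moved cluster can produce as much alone as two copies do, though it can also just restore the original titer. Your four exconjugants share both changes, so their agreement cannot distinguish them.

The evidence for this in native producers is slim, comes from Streptomyces, and varies between labs. Treat location as something to check in your organism, as follows.

1. Delete the native region covered by your construct and confirm by HPLC that the pigment is gone. Include any regulators the construct carries, or they will end up duplicated.
2. Put the same construct into the deletion strain and the parent. Sequence it unless it was cloned from that exact parent.
3. Establish copy number and location by Southern blotting and junction sequencing. Include your current exconjugants, since picking intensely colored colonies could have favored multiple insertions.
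4. Grow several independent clones of each type beside the parent and backbone control. Extract them identically and compare the full distributions.
5. Call the backbone titer E, the moved single-copy titer R, and the two-copy titer D. Report R − E as the relocation effect and D − R as the effect of also having the native cluster. Your claim is supported if R matches E and D exceeds both. If R reaches D, relocation is sufficient, although precursor supply might cap both strains. A value between them suggests a shared contribution.
6. Follow biosynthetic and regulatory transcripts over time. This is supporting information only, because either cause could raise expression.

Spend your effort on the relocated strain first. If you submit without it, say that the integrated cluster raised titer, that the backbone does not explain this, and that copy number, context or both may be responsible.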